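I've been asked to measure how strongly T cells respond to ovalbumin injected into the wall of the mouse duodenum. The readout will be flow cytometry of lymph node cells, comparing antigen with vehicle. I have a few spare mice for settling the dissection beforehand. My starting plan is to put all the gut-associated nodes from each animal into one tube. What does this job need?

The choice of node matters most. Only one or two drain a segment, and those are the ones that respond to antigen placed there, so my single tube would dilute the response.

I need a map, and blue dyes won't give me one because they spread too broadly through mouse gut and nodes. I'll get AMI black Chinese calligraphy ink, which holds its position and drains in seconds. I can't just borrow any black ink, since Pelikan India ink shows no visible drainage. Only one product of each was compared, by eye, but that is enough to decide my order.

In the spare mice, under isoflurane with analgesia, I'll expose the duodenum and keep it moist. With a 29G needle horizontal and bevel up, I'll raise a 10 µl subserosal pocket at the intended antigen site and photograph the nodes after 1 minute.

The ink's toxicity and persistence are unknown, so these will be non-recovery operations. From the immunized animals, I'll take the nodes at the mapped positions and stain each in its own tube.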